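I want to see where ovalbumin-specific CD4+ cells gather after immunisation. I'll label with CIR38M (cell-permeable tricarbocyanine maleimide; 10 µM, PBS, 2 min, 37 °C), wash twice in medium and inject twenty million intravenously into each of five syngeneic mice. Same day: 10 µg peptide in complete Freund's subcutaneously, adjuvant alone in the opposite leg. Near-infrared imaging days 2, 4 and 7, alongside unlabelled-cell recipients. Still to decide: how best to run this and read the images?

I'll follow the dye from tube to image. In PBS there are no serum thiols competing for the maleimide, so it enters cells and bonds to their proteins, and the medium washes remove the excess. Could it later leak into host cells? To mislead me, a substantial share would have to escape and be retained elsewhere. Protein-bound dye doesn't readily cross membranes, and slowly released traces should mostly be diluted and cleared, so I expect little transfer.

Some injected cells will die, and their label will reach phagocytes, mainly in liver and spleen. That makes me cautious about those organs, but it shouldn't favour one leg's nodes, particularly as both sides receive adjuvant.

The surviving cells then divide and share their dye. Each becomes dimmer, but a node keeps its total until cells leave or the label turns over. I would therefore read brightness as recruitment and retention, without converting it to expanded cell numbers.

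I'd run it as planned, checking viability and labelling before injection. I'd use low-fluorescence chow, remove fur equally on both sides, and keep posture and exposure fixed. I'd draw matching regions over the popliteal and inguinal nodes, clear of the adjuvant depots, subtract the background from identically immunised unlabelled-cell recipients, and compare sides within each mouse. I expect stronger signal in the peptide-draining nodes on days 2 and 4, probably fading by day 7, and would read that as antigen-specific gathering of the transferred cells. Imaging the excised nodes on day 7 will pin down the anatomy.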